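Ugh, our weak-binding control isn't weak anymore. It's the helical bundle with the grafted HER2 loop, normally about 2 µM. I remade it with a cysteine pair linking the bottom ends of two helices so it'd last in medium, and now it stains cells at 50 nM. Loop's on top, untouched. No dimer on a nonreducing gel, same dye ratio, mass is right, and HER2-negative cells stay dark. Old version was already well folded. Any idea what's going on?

You've probably made a better binder. Tying the bottom ends together can fix the register or splay of the helices and hold the loop on top in its binding shape. A well folded bundle can still have that much play, and 40-fold is only about 2 kcal/mol.

Run old and new side by side on Octet or SPR, with HER2 immobilized sparsely, and put both over gel filtration.

- If the new one is monomeric and still tighter, the gain is real. Reducing and alkylating it should weaken binding again, with the old version treated identically as a check.
- If it elutes early or has a very slow dissociation tail, suspect avidity from noncovalent oligomers, which an SDS gel misses. Restain with the fresh monomer peak.
- If the affinities match, the old version may have been degrading during staining. Compare them for 30 minutes on ice in serum-free buffer, and check the old one's mass after time in medium.

To get your control back, keep the disulfide and mutate one or two moderately important loop contacts to alanine, then titrate to find one near 2 µM. Removing the main hotspot could give you a useful nonbinder too. Meanwhile, use the old version, added fresh, and hang on to the new one as a possible lead.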